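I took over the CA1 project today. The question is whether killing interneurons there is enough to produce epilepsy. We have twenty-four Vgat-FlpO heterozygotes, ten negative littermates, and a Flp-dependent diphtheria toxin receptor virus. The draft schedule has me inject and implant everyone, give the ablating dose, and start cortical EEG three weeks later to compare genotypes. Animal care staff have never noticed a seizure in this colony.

What would these carriers do if I never ablated anything? They can seize after injection and implantation alone, perhaps more than half of them, and quiet cage checks do not exclude that. Their rate could even resemble the rate weeks after ablation. A genotype comparison would therefore leave my question unanswered. Whether the insertion itself is responsible remains unsettled, so I need our own background rate.

I will randomize carriers among receptor plus toxin, receptor plus saline, and reporter plus toxin, keeping surgery identical. Negatives get reported separately.

After two recovery weeks, I will take at least a week of continuous video-EEG. At 0.1 seizures daily, a week shows nothing with probability exp(−0.7), about half, so rare seizures mean a longer baseline.

Recording must run through dosing and four weeks beyond, because the draft's late start could miss the strongest effect. My weekly estimate will be the mean frequency change in ablated carriers minus that in control carriers. I will also check control stability and whether baseline predicts response. If baselines contain seizures, my strongest claim is that ablation worsened epilepsy.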